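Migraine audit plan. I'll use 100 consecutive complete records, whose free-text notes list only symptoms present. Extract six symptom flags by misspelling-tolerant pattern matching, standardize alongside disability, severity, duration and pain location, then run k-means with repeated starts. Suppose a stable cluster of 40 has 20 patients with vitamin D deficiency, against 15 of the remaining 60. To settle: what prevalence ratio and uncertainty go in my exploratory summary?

Deficiency affects 20/40, or 50%, of the cluster and 15/60, or 25%, of the remainder, giving a ratio of 2.0. The standard error of its logarithm is √(1/20 − 1/40 + 1/15 − 1/60), about 0.274, so the 95% limits lie a factor of 1.71 either side.

Pattern matching could misflag symptoms and move patients between clusters. Its main hazard, reading "no nausea" as nausea, is absent because the notes list only symptoms present, and misspellings are accommodated. A rough residual error rate of a few percent would affect 10 to 20 of the 600 flags, but membership rests on ten variables, so probably only a few patients would move. Swapping four typical patients each way would reduce the ratio to about 1.8, a small shift beside the sampling uncertainty. Vitamin D is also absent from the clustering inputs, so the comparison is not circular.

The summary should report a prevalence ratio of 2.0, with a 95% confidence interval of about 1.2 to 3.4 (50% versus 25%), described as an exploratory, unadjusted association for the clusters as identified.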